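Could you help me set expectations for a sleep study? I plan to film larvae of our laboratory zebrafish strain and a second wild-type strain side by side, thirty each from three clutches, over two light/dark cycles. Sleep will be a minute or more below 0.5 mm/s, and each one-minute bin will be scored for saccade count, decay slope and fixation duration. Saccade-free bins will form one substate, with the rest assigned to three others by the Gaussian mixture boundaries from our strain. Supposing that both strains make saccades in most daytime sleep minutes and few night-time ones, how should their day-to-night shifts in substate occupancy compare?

If I imagine this comparison giving a wrong answer, I first suspect the borrowed boundaries. They will assign every saccade-containing bin to one of three classes, even if the second strain's eye movements cluster differently. But the saccade-free class doesn't depend on those boundaries, so they can only redistribute the remainder. Serious distortion would need a shift comparable to the spacing between clusters, which seems unlikely between wild-type strains of one species. An independent fit to the second strain would show it.

I also wonder whether missed saccades at night could create the same false shift in both strains. That would require tracking to deteriorate substantially in darkness, which is unlikely with constant infrared illumination and a filter blocking visible light.

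So I expect the same shift in both strains: daytime sleep will be dominated by the three saccade-containing substates together, and night-time sleep by the saccade-free one. That follows almost directly from your supposition, so it isn't independent evidence that the three clusters are conserved. The size of the shift and the split among those three may differ between strains, and I would compare these as fractions of each larva's sleep minutes.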